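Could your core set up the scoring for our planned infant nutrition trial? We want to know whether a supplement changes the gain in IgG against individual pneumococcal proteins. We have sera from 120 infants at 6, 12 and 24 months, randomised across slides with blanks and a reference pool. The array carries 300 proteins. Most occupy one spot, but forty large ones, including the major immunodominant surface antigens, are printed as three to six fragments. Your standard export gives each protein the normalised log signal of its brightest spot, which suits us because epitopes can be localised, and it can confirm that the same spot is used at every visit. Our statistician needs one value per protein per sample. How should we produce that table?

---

The standard export is attractive because averaging can dilute a localised epitope, so it deserves a fair test against your endpoint. Slide effects are covered by randomisation and the reference pool. Taking a maximum favours proteins with more spots, but you are comparing arms within each protein, so a constant advantage cancels. Switching fragments between visits would muddle a gain, and the export can rule that out.

But does following the same brightest spot mean following the response? Brightness identifies the highest level, whereas you want change. A fragment could lead at every visit because it binds cross-reactive antibody, carries high background, or sits near saturation. Infant biology adds another route: residual maternal IgG at six months can favour an immunodominant region while the child's own responses develop against other regions.

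Imagine one fragment reading 14 at all three visits on a log2 scale, while two others climb from 8 to 10 to 12. The export reports no gain and passes the same-spot check, although binding to two fragments has risen sixteenfold. If the supplement broadens responses in that way, randomisation will not recover the discarded information. I can't say how often this will occur, but the risk falls on the forty proteins that include your most important antigens.

Summing raw intensities would still let the bright fragment dominate. Choosing each infant's fastest-rising fragment would select noise. Averaging the logs gives a gain of about 2.7 in the example, exactly the average of the fragment gains. It does shrink a response confined to one fragment, but every fragment's change counts, regardless of its starting brightness. I'm reasonably confident that this is the better trade for your question.

We should therefore build the table from the mean normalised log signal of all fragments of each protein, using the same set for every infant and visit, with single-spot proteins passing through unchanged. Fix that rule before unblinding, and your statistician can compare gains between arms with one value per protein per sample.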